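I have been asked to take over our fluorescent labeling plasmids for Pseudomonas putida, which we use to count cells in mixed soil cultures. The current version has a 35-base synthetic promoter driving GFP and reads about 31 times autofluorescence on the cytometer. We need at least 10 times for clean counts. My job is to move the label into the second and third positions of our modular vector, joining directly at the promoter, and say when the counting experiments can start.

My first instinct is to promise the same brightness, but each position puts a different scar just ahead of the -35 box. In E. coli, polymerase contacts that DNA, and four changed bases can move expression tenfold or more. The effect and its remedy have not been validated in P. putida as far as I know, so I need measurements in our own strain.

Allowing for a tenfold loss gives me 1 + (31 - 1)/10 = 4 times background. That would fail, so I won't give a date until I have compared both new junctions with the original.

If both are bright enough, I can stop there. If not, I will try to keep the old junction. Designing one bland spacer is tempting, but it would just be another untested upstream sequence. My fallback is to put 36 random bases between scar and promoter in the dimmer construct and screen about two 96-well plates for geometric means matching our current label. I will retest and sequence the matches, try them behind the other junction, and check each finished plasmid before we start counting.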